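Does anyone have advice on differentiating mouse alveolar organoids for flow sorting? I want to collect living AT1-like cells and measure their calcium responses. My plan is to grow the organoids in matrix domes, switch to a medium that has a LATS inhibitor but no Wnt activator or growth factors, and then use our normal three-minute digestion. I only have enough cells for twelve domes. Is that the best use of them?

I would put most of those domes into full growth medium plus the inhibitor. In adult human organoids, that combination switches on AGER while growth continues, whereas taking the factors out stunts growth and, with the inhibitor present, leaves small, vacuolated structures. I would expect something similar in mouse, but stain a spare dome before booking the sorter.

Try 10 days of expansion followed by 7 days of treatment, feeding every 2–4 days. Treat three of your twelve domes with your original recipe for comparison.

Don't count on three minutes being enough. Treated human organoids can take half an hour to come apart in either medium, so pipette and inspect every 4 minutes and stop once most cells are single. Count live AGER-positive cells per dome, and check against an intact stained dome for selective loss. Recovered human cells are mainly transitional, so AGER alone would not persuade me that your calcium traces come from mature AT1 cells.

I would change my advice if AGER failed to appear in full medium, or if your three comparison domes each gave more live positive cells. Short of that, keep the factors in.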